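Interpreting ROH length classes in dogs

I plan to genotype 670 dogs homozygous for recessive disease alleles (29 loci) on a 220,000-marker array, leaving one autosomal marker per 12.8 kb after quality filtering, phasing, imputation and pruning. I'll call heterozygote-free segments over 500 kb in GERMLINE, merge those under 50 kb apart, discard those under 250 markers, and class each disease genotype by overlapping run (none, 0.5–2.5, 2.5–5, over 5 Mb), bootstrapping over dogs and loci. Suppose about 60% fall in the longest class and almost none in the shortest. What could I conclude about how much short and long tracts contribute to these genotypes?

You could conclude that about 60% of these genotypes lie in long runs, but almost nothing about the contribution of short ones, because your marker filter removes them before they are counted.

At one marker per 12.8 kb, 250 markers span about 3.2 Mb. A 500 kb run holds roughly 39 markers and a 2.5 Mb run roughly 195, so both are discarded. A run in the shortest class could survive only where markers are at least about 1.3 times as dense as average. That class will be nearly empty whatever the biology, and the lower part of the 2.5–5 Mb class will be depleted too. Genotypes within the discarded runs will be scored as "none", mixed in with those that really lack a run. Bootstrapping will not reveal this, since every resample inherits the same filter.

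The choice of GERMLINE matters much less. Callers differ in where they place boundaries and whether a genotyping error splits a run, which can move borderline cases between classes. However, a run over 5 Mb contains roughly 390 markers or more and should be found by any reasonable method, while any caller followed by this filter would lose the short runs.

The 60% figure is therefore usable, and suggests that most of these genotypes arise through relatively recent shared ancestry. The remaining 40% cannot be reliably divided among the other classes.

Lower the minimum to about 40 markers to match the 500 kb threshold, and reclassify. Then compare each class's share of disease genotypes with the share of the genome it covers in the same dogs, since long runs will capture many genotypes simply by covering more DNA. Only if the shortest class is still nearly empty could you say that short tracts contribute little.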